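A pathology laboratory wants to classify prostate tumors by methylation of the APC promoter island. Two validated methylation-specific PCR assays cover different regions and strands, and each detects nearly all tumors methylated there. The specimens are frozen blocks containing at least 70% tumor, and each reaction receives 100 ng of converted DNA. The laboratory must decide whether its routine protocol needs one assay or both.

Most people would simply choose the more reliable assay, and here that is right. A second assay can add many detections when tumor DNA is scarce and fragmented, as in urine, because each reaction may receive or miss its template separately. These reactions contain thousands of tumor copies, so chance dropout is negligible, and either assay already finds nearly every methylated tumor. Expect the two to identify almost the same patients. Run one with the usual conversion, methylated and unmethylated controls, and report its result for the island.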